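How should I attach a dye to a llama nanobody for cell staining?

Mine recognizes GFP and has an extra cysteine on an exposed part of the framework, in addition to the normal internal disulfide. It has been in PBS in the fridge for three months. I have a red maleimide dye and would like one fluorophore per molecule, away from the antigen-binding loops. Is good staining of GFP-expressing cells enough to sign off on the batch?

Most people would add TCEP, leave the dye overnight and try some cells. That can give good staining with the wrong conjugate. Your extra cysteines may have joined into dimers, which sometimes withstand TCEP. Maleimide then slowly modifies lysines, often leaving binding intact.

Before using dye, run untreated and reduced aliquots on nonreducing SDS-PAGE and look near 30 kDa for dimer. The usual starting point is 10 mM DTT for 30 minutes at room temperature. Your internal disulfide needs to survive, so include gentler conditions and take the mildest that gives essentially all monomer. Give TCEP a lane as well, since evidence of resistance is limited and it may work for you.

Reduce the batch, desalt carefully because DTT uses up maleimide, and go straight into fivefold dye for two hours at room temperature near pH 7.4. Remove free dye and check for roughly one per protein. If it is low, revisit reduction and desalting.

Sign off after tryptic mapping by tandem MS shows dye on the added cysteine alone, with none on native cysteines, lysines or the amino terminus.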